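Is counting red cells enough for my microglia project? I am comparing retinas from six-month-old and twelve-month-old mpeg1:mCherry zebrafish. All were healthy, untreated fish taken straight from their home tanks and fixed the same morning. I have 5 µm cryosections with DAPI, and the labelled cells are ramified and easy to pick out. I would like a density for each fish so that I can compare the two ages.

Yes, counting mCherry-positive cells is appropriate here.

The reporter becomes unreliable in the first few days after a tissue-destroying lesion such as ouabain injection. Many cells that look like macrophages then lack signal, and you would need to count L-plastin-positive cells and check them with Mpx and H&E. Your fish came untreated from their tanks. In uninjured adult retina, essentially every L-plastin-positive leukocyte expresses the reporter, so you can use the slides you have.

1. Code the slides so that you do not know the age while scoring. Choose three or four non-adjacent sections per fish from comparable positions in the eye.
2. Image mCherry and DAPI with the same settings throughout. Photoreceptors can autofluoresce in red, so do not treat their glow as labelling.
3. Outline the same layers in every section. For inner retina, go from the base of the outer nuclear layer to the base of the ganglion cell layer. Add the outer layers if you want all retinal microglia.
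4. Count each intact nucleus that sits in an mCherry-positive cell body. Skip isolated processes, because a ramified cell can leave several fragments in one thin section.
5. Trace the length of the counted region along the base of the outer nuclear layer. Calculate cells per 100 µm as 100 × count / length in µm.
6. Average the sections to get one value for each fish, and compare the ages using fish as the replicates. Show the individual values with the difference and its confidence interval.

In your methods, describe the cells as mpeg1:mCherry-positive microglia/macrophages, since the transgene labels both. Also state that the result is a density along the section. Zebrafish retinas keep growing in adulthood, so equal densities at the two ages need not mean equal numbers per eye.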